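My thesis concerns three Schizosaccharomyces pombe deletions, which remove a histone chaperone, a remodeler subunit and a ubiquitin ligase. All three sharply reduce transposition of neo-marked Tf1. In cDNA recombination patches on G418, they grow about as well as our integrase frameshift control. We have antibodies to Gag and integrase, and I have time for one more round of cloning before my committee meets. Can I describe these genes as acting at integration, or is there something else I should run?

Compare your deletions with stable, catalytically dead integrase before assigning a step. The protein raises recombination even when inactive, so a pure integration block should leave about two-thirds of the wild-type signal. The frameshift lacks the protein, and a deletion that equals it is about a third below expectation.

Clone three active-site substitutions into your reporter, and check for normal protein and loss of integration. Run them with wild type, the frameshift and your deletions in liquid culture, scoring recombinants per viable cell. Patches can hide a two- to fourfold loss.

Express everything relative to wild type, average the substitutions, and place a cutoff a little below that average, guided by your variability. A deletion beneath it probably has an earlier defect or impaired recombination, although integration may also suffer.

Use your antibodies on all three strains, setting aside any with half the normal Gag or integrase, or less. For the rest, blot for mature cDNA and check that the frameshift element brings recombination down to its level in wild-type cells. Present strains that pass as candidates for a late step, since a direct role remains unproven.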